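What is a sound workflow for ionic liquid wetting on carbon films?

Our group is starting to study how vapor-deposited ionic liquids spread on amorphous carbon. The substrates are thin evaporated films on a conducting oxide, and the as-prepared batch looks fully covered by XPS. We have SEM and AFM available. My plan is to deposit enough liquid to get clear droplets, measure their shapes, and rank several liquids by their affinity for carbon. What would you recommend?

Verify the carbon after the liquid has gone on, and rank your liquids only at doses it survives. The liquid itself can dislodge a thin evaporated film, so a batch that passed XPS may end up with droplets on oxide.

Begin by converting thickness to monolayers with h = [M/(N_A ρ)]^(1/3), using molar mass M, Avogadro's constant N_A, and density ρ. Expect 0.7–0.8 nm per layer. Give each liquid runs of 25, 50, 100, 150, and 200 monolayers, with a separate bare oxide in every run. Keep both substrates undosed for reference.

Next comes the inspection on which everything depends. At 20,000–100,000× in the SEM, search between droplets and inside pinholes for oxide grain texture, shrunken carbon, or nanodroplets among far larger drops. Do this even where a long-chain liquid looks continuous.

Follow up doubtful spots with AFM, where a step matching the film thickness points to an opening. A renewed oxide signal in XPS is corroboration, although overlying liquid can suppress it.

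Leave out all damaged regions, along with the film's borders, where liquid can get underneath. Bare oxide beside a border makes a poor control because droplets there can be oversized.

Now compare at a common dose below the onset of damage, starting around 50–100 monolayers. For imidazolium salts on 20 nm of carbon over indium tin oxide, anticipate failure by about 200, and by half that for a short-chain triflate. If every sample is damaged, call the angles apparent values on an altered surface and repeat with less liquid before deriving adhesion.

Finally, test your ranking against all the doses and against substrate roughness, which coating can raise. Droplets that follow an initially continuous film may sit on a wetting layer and need not signal weak affinity.

The evidence is mainly qualitative, and whether the carbon disperses or just detaches is unsettled. Establish the limit anew for each liquid, support, and coating method.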